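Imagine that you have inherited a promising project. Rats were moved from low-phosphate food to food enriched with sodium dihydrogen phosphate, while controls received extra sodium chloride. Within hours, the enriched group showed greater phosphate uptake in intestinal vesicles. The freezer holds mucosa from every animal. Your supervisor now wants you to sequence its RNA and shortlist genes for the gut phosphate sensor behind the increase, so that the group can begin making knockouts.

First repeat the feeding with diets of equal pH. Mix dibasic and monobasic phosphate at about 60:40 by moles, adjust this food and the control until their slurries both read 7.2, and equalize cations. Why bother? The original salt acidified the food and sodium chloride did not, so your candidate genes might be answering to acid. Keep the old diet as a third arm, and hunt for a phosphate sensor behind the rise only if the blend reproduces it. The literature is divided and acid's role is unproven, so check before you sequence.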